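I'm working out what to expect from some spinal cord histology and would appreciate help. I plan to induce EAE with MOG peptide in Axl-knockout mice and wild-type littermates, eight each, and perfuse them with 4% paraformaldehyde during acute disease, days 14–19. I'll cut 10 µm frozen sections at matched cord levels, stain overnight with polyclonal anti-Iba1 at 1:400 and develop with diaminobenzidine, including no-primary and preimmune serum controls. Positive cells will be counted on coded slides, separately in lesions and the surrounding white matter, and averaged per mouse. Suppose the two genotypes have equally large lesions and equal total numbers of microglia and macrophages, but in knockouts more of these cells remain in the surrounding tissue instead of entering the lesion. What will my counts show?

Iba1 is an abundant cytoplasmic protein in both resident microglia and infiltrating macrophages, and it generally increases with activation. Overnight antibody incubation followed by enzymatic diaminobenzidine development gives a strong signal, and each cell counts once whether it is medium or dark brown. Your method therefore reports where the combined population sits, without distinguishing the two cell types.

Could losing Axl reduce Iba1 enough to hide cells in lesions? Expression would have to fall below detection in the very cells that normally stain most strongly. There is little reason to expect that, particularly since Axl normally dampens inflammatory activation, and a modest drop in intensity would barely affect counts. Fainter staining also could not produce extra positive cells in the surrounding tissue.

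Your knockouts will show fewer Iba1-positive cells within lesions and more in the surrounding white matter than their wild-type littermates. Because the lesions are equally large, their cell density will be lower too. The combined count should be about the same in both genotypes, provided your surrounding region covers the area where the cells remain. The increase in density outside may look smaller than the decrease inside if those cells are spread over a larger area.

The clearest summary is each mouse's lesion count divided by its combined count, compared across your eight mice per genotype. That fraction will be lower in the knockouts.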